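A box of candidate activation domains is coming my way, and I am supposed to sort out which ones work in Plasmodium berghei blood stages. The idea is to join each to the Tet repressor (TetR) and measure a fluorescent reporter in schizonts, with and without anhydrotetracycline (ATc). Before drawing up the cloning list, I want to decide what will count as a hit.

Drug shut-off won't be enough. In P. berghei schizonts, bare TetR can give about as much signal as a fusion that ATc silences. Since ATc lifts the entire protein off the operators, I could be crediting a passenger. So TetR alone goes on my cloning list, integrated as a single copy with the same locus, driving promoter and reporter as every fusion. I'll compare untreated mean fluorescence over three independent experiments. Ties get marked unproven, and my hit list will hold only domains that significantly beat the TetR-only line.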